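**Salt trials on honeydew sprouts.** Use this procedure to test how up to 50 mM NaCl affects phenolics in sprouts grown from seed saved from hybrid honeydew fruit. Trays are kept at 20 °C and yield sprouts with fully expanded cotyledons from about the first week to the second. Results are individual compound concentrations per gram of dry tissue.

1. Set early and late harvest windows using about 200 seeds, because lots vary.
2. Pick at full expansion and never combine windows. Lookalike sprouts a week apart can differ more than salt treatments do.
3. Freeze-dry, weigh and extract each tray's cohorts separately, because salt can shift their proportions and mimic a response.
4. Fit salt, cohort and their interaction, since responses can differ. Make tray random, since its samples are related.
5. Report salt effects within cohorts, with cohort shares. Evidence is limited, so check each cultivar.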